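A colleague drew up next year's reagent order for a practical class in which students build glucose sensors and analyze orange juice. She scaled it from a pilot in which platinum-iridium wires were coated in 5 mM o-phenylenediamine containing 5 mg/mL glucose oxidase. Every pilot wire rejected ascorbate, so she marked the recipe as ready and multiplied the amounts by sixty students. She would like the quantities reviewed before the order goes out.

The order rests on a recipe that has yet to show it can measure glucose. Such a thin monomer solution forms a good barrier but may capture very little working enzyme, however plentiful the enzyme is in the bath. Students could get signals dozens of times weaker than necessary, with vitamin C inflating their answers.

She should provisionally budget for 300 mM monomer and 1 mg/mL enzyme. With concentrated monomer, that much enzyme generally suffices, so the enzyme bill could fall by four fifths.

The supporting evidence is limited and other groups' findings are mixed, so one more pilot should precede the purchase. She should coat several wires with her recipe and several with 300 mM monomer at each enzyme level. She should calibrate glucose toward saturation, fit J = Jmax/(1 + KM/[glucose]), and compare Jmax/KM. She should then choose the recipe with the smallest ascorbate current per unit of glucose current at the levels in diluted juice. Those concentrations, multiplied by the class's total bath volume, give the order.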